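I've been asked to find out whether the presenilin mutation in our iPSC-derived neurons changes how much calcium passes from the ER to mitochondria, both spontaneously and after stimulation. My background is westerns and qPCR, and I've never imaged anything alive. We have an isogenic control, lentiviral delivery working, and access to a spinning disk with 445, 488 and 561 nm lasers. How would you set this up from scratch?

I'd image mitochondrial and cytosolic calcium together, using synapsin-driven lentiviruses for matrix-targeted GCaMP6f (488 nm) and cytosolic jRGECO1a (561 nm). You need both because presenilin mutations can alter ER release itself, so a bigger mitochondrial signal needn't mean more efficient transfer.

Plate both genotypes side by side on coated glass-bottomed dishes, transduce at low dose 7 to 10 days ahead, and image at matched ages. Ask your facility for help with the first sessions, and practise on spare controls. Use HEPES-buffered saline with glucose and 2 mM calcium at 35 to 37 °C, a 40x objective and focus lock. Start with sequential 50 to 100 ms exposures at two frames per second and minimal laser power. Mitochondria should stay elongated and the baseline steady. Check singly labelled cells too, since blue light can artificially brighten jRGECO1a.

Record five minutes of spontaneous activity, then repeat in 1 µM TTX. Most spontaneous signals reflect firing and calcium entry, so attribute the remaining events to the ER only if store depletion removes them. They may be rare. A sensor that reports agonist responses can also miss small, slow transfer, so before concluding there is none, try a high-sensitivity one such as mito-GCaMP6s, or mito-R-GECO1 with a green cytosolic partner.

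For stimulation, keep TTX present, switch to calcium-free buffer with 0.1 mM EGTA for a minute, and add 100 µM carbachol or 50 µM DHPG. Pilot both, since responses vary between differentiations, and fall back on 10 to 20 mM caffeine. Finish with 5 µM ionomycin in calcium-containing buffer to confirm that the sensors respond. Pretreatment with 1 µM thapsigargin should abolish the agonist response.

For each soma, subtract background, calculate the change over baseline, and plot the mitochondrial against the cytosolic response. A shift between genotypes suggests altered transfer. Aim for three dishes per genotype from each of at least three differentiations, treating differentiations as replicates.

If they differ, check ER calcium with ER-GCaMP6-150, membrane potential with 20 nM TMRM, and MCU and MICU1 by western. For resting mitochondrial calcium, ratiometric 4mtD3cpv at 445 nm is better, provided you have CFP and YFP emission filters, though it can miss small changes.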